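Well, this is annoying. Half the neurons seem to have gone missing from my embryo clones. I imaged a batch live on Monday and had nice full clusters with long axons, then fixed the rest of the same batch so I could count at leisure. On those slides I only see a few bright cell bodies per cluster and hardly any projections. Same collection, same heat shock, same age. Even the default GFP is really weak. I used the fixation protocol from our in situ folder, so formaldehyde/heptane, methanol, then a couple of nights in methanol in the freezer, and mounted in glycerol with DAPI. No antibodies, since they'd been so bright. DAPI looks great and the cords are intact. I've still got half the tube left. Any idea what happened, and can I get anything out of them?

The methanol almost certainly killed most of the fluorescence. It denatures fluorescent proteins, so thin axons and dim cells vanish first, while DAPI is unaffected. The neurons should still be there, and antibodies usually recognize the protein perfectly well.

For the remaining embryos, try a small aliquot first:

1. Rehydrate through 75%, 50% and 25% methanol, then wash three times in PBS with 0.1% to 0.3% Triton.
2. Block for an hour in 5% normal serum.
3. Incubate overnight at 4°C with chicken anti-GFP at about 1:1000, adding rabbit anti-DsRed at about 1:500 if you have mCherry.
4. Wash well, give them two hours in secondaries at 1:500, wash again and mount in antifade.

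If the axons reappear, stain the rest. You can also try floating the coverslips off your slides in PBS and staining those embryos.

The catch is that anti-GFP also recognizes the yellow and cyan variants, so those colors will merge. Count only well-separated clones, or use a distinguishing tag if your construct has one (V5 on Cerulean in the original Flybow lines). Stage 17 cuticle blocks antibodies, so those embryos may need opening.

To keep native colors next time, fix for 20 minutes in 4% methanol-free formaldehyde with heptane, devitellinize by hand and image within a few days. Alternatively, take live stacks and count those at leisure.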